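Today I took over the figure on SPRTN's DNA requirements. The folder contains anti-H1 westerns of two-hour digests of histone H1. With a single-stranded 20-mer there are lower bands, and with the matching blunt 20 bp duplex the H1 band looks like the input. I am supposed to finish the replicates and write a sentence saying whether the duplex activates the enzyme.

The usual approach is to read an unchanged band as no cleavage, but a western can miss a short clip. With duplexes like this, SPRTN mainly takes about 2 kDa off H1's C-terminus. Roughly 90% of the mass and most epitopes remain, so the product can pass for starting material. My single-strand control proves only that deeper cuts are visible. These blots are inconclusive, and repeating them will not help.

Instead, I will couple one Cy5 to a cysteine at H1's last position and clean away the unreacted dye. Reactions will contain 1 µM of this H1, 2 µM SPRTN and 2.7 µM purified duplex, at pH 7.4, 150 mM NaCl and 30°C. I will separate a two-hour time course on Tris-Tricine and image it unstained.

The bottom of the lane matters most, so I must not run the front off. If a tiny peptide builds up beyond the no-DNA and no-enzyme lanes while full-length fluorescence drops, I will write that this duplex activates SPRTN under these conditions.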